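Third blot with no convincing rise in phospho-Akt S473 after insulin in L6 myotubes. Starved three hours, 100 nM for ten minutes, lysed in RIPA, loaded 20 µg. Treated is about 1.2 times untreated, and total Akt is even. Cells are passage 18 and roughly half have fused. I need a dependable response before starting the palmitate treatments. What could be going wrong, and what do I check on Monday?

My best bet is inactive insulin or high basal phosphorylation. Even unfused L6 cells should respond severalfold to 100 nM, so 50% fusion is unlikely to explain this. Look at your existing blots first: two faint phospho bands suggest poor stimulation or phosphate loss, while two strong bands suggest high basal signal or saturation.

- The insulin may have deteriorated or never dissolved. Use a new solution, or dissolve powder at 1 mg/mL (about 172 µM) in 10 mM HCl. Dilute just before use in medium with 0.1% BSA.
- Starvation may be incomplete. Wash twice, then give four hours in serum-free medium, checking that no supplement contains insulin. Try overnight if basal stays high.
- Phosphatases may be active during lysis. Add fresh 10 mM NaF, 10 mM beta-glycerophosphate and an inhibitor cocktail, and lyse immediately on ice.
- Detection may be hiding the difference. Use fresh antibody in 5% BSA/TBST and unsaturated exposures.

On Monday, run duplicate wells with vehicle, old insulin, fresh insulin, and fresh insulin after 30 minutes of 100 nM wortmannin. Add ten minutes of 20% serum as a positive control, and lyse an extra vehicle and fresh insulin pair directly in hot SDS sample buffer.

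If only fresh insulin works, replace the stock. If only the SDS pair responds, fix the lysis. If wortmannin drops the signal far below a strong vehicle band, basal activity is high. If everything is faint, test the antibody on a known positive lysate.

Thaw an earlier passage that day too, as your fallback if serum works but neither insulin does. Split before confluence, then differentiate in 2% horse serum for five to seven days.

Before starting palmitate, aim for at least threefold stimulation in three independent experiments, including with your fatty acid-free BSA vehicle. Also compare 1, 10 and 100 nM insulin, since a submaximal dose often reveals resistance better.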